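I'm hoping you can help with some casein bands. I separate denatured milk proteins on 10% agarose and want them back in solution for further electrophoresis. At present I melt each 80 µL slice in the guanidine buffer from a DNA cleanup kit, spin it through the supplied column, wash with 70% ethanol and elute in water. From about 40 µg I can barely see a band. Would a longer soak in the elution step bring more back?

A longer soak is unlikely to fix this. Your wash removes protein, water elutes it poorly, and protein melted without reductant tends to remain on silica even with a better eluent. Adding thiol before heating is the crucial change, because adding it only afterward is insufficient. Oxidative aggregation is the likely, though unproven, explanation.

Replace the guanidine with 800 µL of 7.5 M NaI plus 320 µL of 3.75 M NaCl per slice. You will have 5 M NaI, 1 M NaCl and an acceptable 0.67% agarose. **Mix in 12 µL of fresh β-mercaptoethanol while the tube is still unheated.** Lower the pH to just under 5, which gives small proteins a slight binding advantage.

Warm until just dissolved and pass the liquid through in batches. Switch your wash to absolute ethanol, then release the protein with 0.1% SDS in 20 mM Tris at pH 8.

The gain may vary by protein, so try a known load with and without thiol and compare the eluates against serial dilutions of your starting sample.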